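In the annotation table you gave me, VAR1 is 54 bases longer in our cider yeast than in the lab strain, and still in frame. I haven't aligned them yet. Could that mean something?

Most likely it is ordinary strain variation. VAR1 encodes a protein of the small mitochondrial ribosomal subunit and was named for its size differences between strains. These come mainly from asparagine repeats and small GC-rich insertions, so an extra 18 amino acids is quite plausible and, on its own, no evidence of adaptation to cider.

Translate both copies with the yeast mitochondrial code (NCBI table 3), align the proteins in MAFFT or EMBOSS Needle, and then look at the corresponding DNA. Starting with protein helps because the gene is so AT-rich that nucleotide gaps are hard to place. If the extra residues fall in or near asparagine runs, possibly in several places, and the rest matches well, record it as a length variant. If all 18 sit at the N terminus, the annotation probably picked an earlier start codon, so check whether the lab strain's start is still present and use that. MFannot can do this under table 3 by accepting an upstream ATA, which you avoid by taking coordinates from a table 4 run and translating with table 3.

Before reporting the difference, look for even coverage and reads spanning the insertions, since repeats can misassemble. Also check that you are comparing within a species, as cider yeasts are often S. uvarum or hybrids.

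If the strain grows on glycerol, its Var1 is working, because respiration depends on mitochondrial translation.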